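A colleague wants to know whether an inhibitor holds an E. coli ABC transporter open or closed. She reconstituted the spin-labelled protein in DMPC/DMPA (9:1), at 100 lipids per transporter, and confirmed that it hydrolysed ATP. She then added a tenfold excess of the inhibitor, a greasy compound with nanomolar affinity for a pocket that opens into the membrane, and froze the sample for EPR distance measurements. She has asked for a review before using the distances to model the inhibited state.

The sample may contain mostly uninhibited protein, in which case the model would describe the wrong state. An inhibitor that travels through the bilayer can need roughly 30 times more compound in DMPC/DMPA than in native-like lipids, possibly because it penetrates poorly. At a tenfold excess, she should provisionally expect near-control activity. Her ATPase check showed only that the protein works. She needs to settle lipid and dose together before modelling.

1. Reconstitute the transporter in both DMPC/DMPA and POPE/POPG (4:1), which approximates its native membrane, keeping 100 lipids per protein.

2. Measure ATPase activity from equimolar inhibitor to at least a 300-fold excess, since stopping at 100-fold could miss the response. Preincubate every sample for one hour at room temperature, and normalize each series to its own solvent control.

3. Calculate the maximum inhibitor mole fraction in the membrane as R/(R + L), where R and L are moles of inhibitor and lipid per mole of protein. Her present dose gives 9%, and a 300-fold excess gives 75%. Such heavy loading could suppress activity through aggregation or bilayer damage, so changing lipids is preferable to adding more compound.

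4. If potency differs, prepare protein-free vesicles in heavy water with about one inhibitor per five lipids. Collect proton magic-angle-spinning NOESY spectra at mixing times of 50 to 400 ms. Weaker cross peaks between drug and acyl chains support poorer penetration, although mobility also affects them.

5. Remake the EPR sample in the mixture that allows low-dose inhibition, at the verified ratio. Confirm that basal activity and the spectral fingerprint are preserved, and measure a fresh inhibitor-free reference, since lipids alone can alter signals.

The 30-fold estimate rests on little evidence, and the lipid property responsible is unknown. Her paired titrations will show whether it applies here.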